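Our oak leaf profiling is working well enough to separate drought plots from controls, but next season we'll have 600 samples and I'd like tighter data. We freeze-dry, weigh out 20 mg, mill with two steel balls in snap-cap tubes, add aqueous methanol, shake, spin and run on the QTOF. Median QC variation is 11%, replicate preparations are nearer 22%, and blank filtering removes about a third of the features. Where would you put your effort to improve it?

I'd put the effort into milling and subsampling. Since variances add, your figures imply about 19% variation from preparation, roughly three quarters of the total variance, so the QTOF has less to offer.

Weighing 20 mg before milling means each tube gets a different mix of vein and blade. Instead, remove midribs consistently, mill at least 0.5 g from several leaves to a fine powder, and then weigh. Keep it desiccated and normalize to actual mass.

Weigh that dry powder into a clean tube before adding solvent. Steel balls scratch plastic tubes, even reinforced ones, and methanol then extracts contaminants from the walls. This may explain part of your blank background, and filtering cannot restore signals it suppresses. Steel jars avoid this, but if they are too slow, mill in plastic with short runs and transfer without the balls or any scraping. The gain depends on your tubes, so compare blanks extracted in a milled tube with blanks given a mock transfer, using solvent-washed balls. If the background is similar, check solvents and tube lots.

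Before the season, compare six preparations by the current method with six from bulk powder. If the powder brings you near 15%, adopt it. If not, tighten extraction, using 1 mL of cold 80% methanol with internal standards, a prewetted tip and fixed timing, and test a second extraction. Try a fivefold dilution too, since oak tannins can cause suppression.

For the 600, randomize plots across batches, inject a pooled QC every eight to ten samples for drift correction, and extract one reference powder in every batch. Make plenty of that powder now.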